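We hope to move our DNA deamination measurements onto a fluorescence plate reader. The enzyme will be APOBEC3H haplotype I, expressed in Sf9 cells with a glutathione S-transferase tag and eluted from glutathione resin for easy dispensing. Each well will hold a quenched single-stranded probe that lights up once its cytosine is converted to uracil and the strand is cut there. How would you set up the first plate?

The elution step is what catches my eye. This Sf9-made fusion deaminates DNA on glutathione resin but has no detectable activity once eluted, for reasons still unclear, so dark wells would mislead you. Run the reactions in tubes with washed resin and 100 nM probe for two hours, trying 37°C first. Spin out the resin, treat the liquid with uracil DNA glycosylase and mild alkali, neutralize it, and read it against a reaction with resin carrying the inactive E56A mutant. Bound activity fades at 4°C, so prepare fresh resin for every plate.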